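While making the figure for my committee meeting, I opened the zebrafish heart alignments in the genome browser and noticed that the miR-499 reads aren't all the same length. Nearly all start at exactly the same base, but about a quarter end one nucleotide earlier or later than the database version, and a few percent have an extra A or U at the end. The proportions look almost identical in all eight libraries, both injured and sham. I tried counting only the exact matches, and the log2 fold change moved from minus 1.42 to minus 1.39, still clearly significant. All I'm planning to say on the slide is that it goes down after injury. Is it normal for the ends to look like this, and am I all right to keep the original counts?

Yes, that's normal, and you should keep the original counts. These are ordinary 3' isomiRs, produced by slightly variable processing, trimming and the addition of A or U. Because the 5' end is the same, they share the same seed, and summing them is standard practice.

The proportions match between injured and sham hearts, and your exact-match check gives essentially the same result, about a 2.7-fold versus a 2.6-fold decrease. Go ahead and say that miR-499 goes down after injury. If anyone asks, the counts include 3' variants, and excluding them doesn't change the conclusion.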